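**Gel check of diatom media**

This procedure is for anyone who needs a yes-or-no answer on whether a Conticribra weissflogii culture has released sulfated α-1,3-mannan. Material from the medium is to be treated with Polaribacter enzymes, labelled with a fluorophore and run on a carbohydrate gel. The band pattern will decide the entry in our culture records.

1. **Enrich the filtered medium by anion exchange.** An empty lane from raw medium cannot show absence. Enzymes that cut pure mannan can be inactive on it, though this has only been noticed informally. The cause remains unexplained, with inhibition by other sulfated glycans and low mannan concentration as candidates.

2. **Choose the salt window.** By default, wash through 1.2 M NaCl and collect 1.35–2.5 M. This concentrates the mannan and removes other anionic glycans, addressing both candidates. A broad 0.5–5 M fraction also works for this qualitative gel, even though it does not exclude the suspected inhibitors.

3. **Desalt into a small volume and record it.** You need the concentration factor to state a limit. Allow for losing about a fifth of the mannan.

4. **Spike a portion of sample and a portion of buffer equally with pure mannan.** Stay near the level you need to see, since a heavy spike says little about a faint band. Keep unspiked and heat-inactivated controls to identify background bands.

5. **Digest with PbSulf1-GH195, alone and with PbGH92_1.** Use 0.01–0.1 mg/mL of each in 10 mM MOPS, pH 7.5, plus 500 mM NaCl and 3.5% sea salts. The first enzyme gives an oligosaccharide ladder, and adding the second gives a mannose-6-sulfate band, so the two lanes confirm each other.

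6. **Compare what the spikes add.** Because the gel is qualitative, measure reducing ends in the same digests by PAHBAH, which is linear. Equal gains show working enzymes, and a lower gain in the sample shows interference.

7. **Run a digested mannan dilution series on the gel.** The faintest visible standard, corrected for enrichment and loss, gives your limit in the medium.

8. **Record the outcome.** Enzyme-dependent ladder and product bands in the unspiked sample count as positive. For empty lanes, record "not detected" and the limit only if the spike was recovered and the limit meets your need. Otherwise record "inconclusive", enrich again using the narrow window, and repeat with the spike.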